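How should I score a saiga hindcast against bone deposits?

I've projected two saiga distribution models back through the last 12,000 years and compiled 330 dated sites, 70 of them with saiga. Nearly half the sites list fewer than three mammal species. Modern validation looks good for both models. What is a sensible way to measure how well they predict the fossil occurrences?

Most people would first delete the sparse sites, expecting fewer false absences and a better AUC. It can go the other way. Where rich sites sit disproportionately in predicted-suitable country, deletion strips out correctly predicted absences together with missed presences. Sensitivity and precision go up, while specificity and often AUC go down. TSS, which is sensitivity plus specificity minus one, falls whenever the loss exceeds the gain.

Use filtering to see whether your model comparison holds. Lock the thresholds using modern records, and match fossils to every time slice their dates overlap. Because support for these trends is limited, tabulate how often your own sparse and rich sites are predicted suitable, keeping presences and absences apart.

Next, score all 330 sites and repeat at minimums of two, three and so on up to five or ten, while both classes remain plentiful. Give counts and prevalence each time. Look for a consistent leader on sensitivity, F2 and Sørensen, and use modern fit, fossil TSS, AUC and an all-present prediction to catch overprediction.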